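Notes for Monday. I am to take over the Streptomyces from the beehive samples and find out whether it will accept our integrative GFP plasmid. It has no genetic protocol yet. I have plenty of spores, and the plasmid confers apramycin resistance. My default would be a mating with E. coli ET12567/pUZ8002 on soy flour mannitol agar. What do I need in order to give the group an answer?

A blank plate wouldn't justify saying no. Streptomyces sp. MC1 gives exactly that with pSC001 on soy flour mannitol, yet conjugates on casein starch agar. There, S17-1 typically beats my default donor by a factor of 10 to 30. I can't assume either ranking for our strain, so I need two agars crossed with two donors.

I'll put 10 mM MgCl₂ in both agars. One spore batch gets 50 °C for ten minutes, then broth at 37 °C for two hours. Each pairing gets 10⁷ spores and 10⁷ washed donors, alongside a plasmid-free donor control. After 14–20 hours at 30 °C, I'll overlay nalidixic acid and apramycin, having checked the doses on this isolate. On day ten I'll count everything, however strange, then restreak selectively without magnesium and amplify both integration junctions.

If all four fail, I'll test my materials on a dependable recipient. Should that work, I'll try unheated, homogenized 24-hour mycelium with 60 mM CaCl₂ replacing the magnesium.

If my default gives enough verified clones, it stays. Otherwise, the most productive pairing becomes our protocol.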